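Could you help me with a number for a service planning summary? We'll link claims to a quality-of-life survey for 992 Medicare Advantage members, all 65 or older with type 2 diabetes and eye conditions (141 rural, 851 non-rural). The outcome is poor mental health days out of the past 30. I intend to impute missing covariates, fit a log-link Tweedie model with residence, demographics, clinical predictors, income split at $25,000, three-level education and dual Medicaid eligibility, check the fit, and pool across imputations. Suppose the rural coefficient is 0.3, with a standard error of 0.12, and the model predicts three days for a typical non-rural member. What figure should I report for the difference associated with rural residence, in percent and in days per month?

Report that rural residence is associated with about 35% more poor mental health days (95% confidence interval roughly 7% to 71%), or about one extra day per month for a typical member, after adjustment for the other characteristics.

With a log link, exponentiating the coefficient gives the ratio of mean days, and exp(0.3) is 1.35. The interval comes from exponentiating 0.3 ± 1.96 × 0.12, which gives 1.07 to 1.71. Applying the ratio to the non-rural prediction of three days gives about 4.05 days for an otherwise similar rural member. Holding that baseline fixed, the difference is 1.05 days, with an interval of roughly 0.2 to 2.1 days per month.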